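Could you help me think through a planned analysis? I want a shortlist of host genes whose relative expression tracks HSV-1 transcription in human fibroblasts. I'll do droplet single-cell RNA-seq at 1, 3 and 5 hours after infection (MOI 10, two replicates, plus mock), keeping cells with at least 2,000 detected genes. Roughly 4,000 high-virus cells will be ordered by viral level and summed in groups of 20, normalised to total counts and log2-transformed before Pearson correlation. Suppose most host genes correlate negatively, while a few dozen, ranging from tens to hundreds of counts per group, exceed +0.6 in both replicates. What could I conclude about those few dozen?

If this shortlist proved wrong despite agreeing replicates and clean mocks, the cause would have to be reproducible and specific to infection. Normalisation is the first candidate. Viral transcripts take a growing share of the library while host shutoff degrades cellular RNA, which readily explains the many negative correlations. However, with viral reads included in the total, this pushes host genes downward, so it works against the positive hits. With a host-only total, a transcript that merely resists degradation could rise, but that would still be a real increase in relative expression.

A second candidate is gene assignment. HSV-1 disrupts transcription termination, so polymerase can run into downstream genes and generate reads without activating their promoters. Neither mocks nor replicates would expose this. It could account for individual hits, especially normally silent genes. To explain most of the list, though, these largely nuclear, poorly processed transcripts would have to supply roughly one to ten counts per cell for each gene in a poly(A)-primed assay. That is less likely, particularly for exonic reads at annotated 3′ ends. Inspecting upstream intergenic and intronic coverage should flag suspect genes.

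Finally, pooling smooths noise, and viral level rises with time. A correlation of +0.6 across roughly 200 groups therefore overstates the cell-by-cell relationship and may partly reflect time since infection. This limits interpretation without making the association false, and counts in the tens to hundreds are too high for sporadic detection to explain it.

The few dozen are thus a reasonable shortlist of host genes whose relative transcript abundance rises with viral RNA among the retained high-virus cells. Those with normal 3′ read profiles and a trend within time points deserve priority. The analysis does not establish that they increase in molecules per cell, are directly induced by the virus or affect its replication.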